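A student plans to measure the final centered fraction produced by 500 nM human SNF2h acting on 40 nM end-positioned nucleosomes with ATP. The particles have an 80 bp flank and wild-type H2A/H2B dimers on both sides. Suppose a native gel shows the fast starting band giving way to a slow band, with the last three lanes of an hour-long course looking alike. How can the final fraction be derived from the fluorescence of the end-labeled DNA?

Each particle carries one label, so a band's background-corrected intensity is I = aN, where N counts its particles and a is a common detection factor. Centered nucleosomes migrate most slowly. Dividing their intensity by that of all nucleosome bands in the lane cancels both a and the amount loaded:

f(t) = I(centered)/I(total) = N(centered)/N(total).

This gives the centered fraction at time t. Equating a plateau in f with the final fraction also requires that no later phase drains the centered band.

That requirement can fail when a nucleosome's only intact acidic patch is on the side with flanking DNA. With limiting ACF, such particles can appear centered and move on only overnight or over days. Here, however, both patches are intact and SNF2h is in more than tenfold excess. An ordinary time course is appropriate for excess SNF2h on symmetric nucleosomes, so the plateau estimates the endpoint:

f(final) ≈ (f₁ + f₂ + f₃)/3,

using the three plateau lanes. Calculate this for each independent reaction, and report the mean and spread as the final centered fraction.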